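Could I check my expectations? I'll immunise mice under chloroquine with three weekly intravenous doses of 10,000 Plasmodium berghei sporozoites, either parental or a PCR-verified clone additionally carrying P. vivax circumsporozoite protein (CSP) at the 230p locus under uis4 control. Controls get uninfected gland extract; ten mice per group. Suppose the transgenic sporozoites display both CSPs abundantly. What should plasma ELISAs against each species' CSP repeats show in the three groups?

I start with what the mice see. Chloroquine suppresses blood stages while leaving sporozoites and liver stages intact, so both immunised groups get three exposures to surface CSP, whose repeats are strong antibody targets. The transgene sits at 230p, leaving native P. berghei CSP in place.

Could the modification weaken the parasite enough to matter? The locus is dispensable for these stages, counted doses cancel any lower sporozoite yield, and anti-repeat antibodies arise largely from the injected sporozoites themselves. With both proteins abundantly displayed, I'd need a severe defect to change the pattern, and I see no reason to expect one.

I also wonder about cross-reactivity, but the two species' repeats differ substantially, so it should be slight. The P. vivax coating peptide does need to match the inserted repeat type, VK210 or VK247.

I therefore expect the parental group to have strong antibodies against P. berghei repeats and near-background readings against P. vivax repeats. The transgenic group should respond clearly to both, with P. berghei titres broadly similar to the parental group's, though its two titres needn't be equal. Gland-extract controls should be at background on both, and positive titres should rise with boosting.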